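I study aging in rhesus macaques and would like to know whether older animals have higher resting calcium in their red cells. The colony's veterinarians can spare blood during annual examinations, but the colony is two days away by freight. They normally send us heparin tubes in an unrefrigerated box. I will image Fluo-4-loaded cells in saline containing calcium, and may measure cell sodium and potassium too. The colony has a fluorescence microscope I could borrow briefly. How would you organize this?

Above all, ask the veterinarians to switch to citrate-phosphate-dextrose-adenine (CPDA) and send it at 4°C. During two warm days in heparin, red cells burn through sugar, acidify their plasma and lose ATP. Expect them to reach your saline leaking calcium and probably less able to expel it. That extra brightness could bury an age effect. Removing calcium with EDTA does not rescue warm blood, whereas feeding and cooling the cells helps keep them intact.

This recommendation comes from scant human data, and not every laboratory finds the same, so your first task is to confirm it in macaques.

1. Borrow that microscope and image CPDA blood from young and old animals immediately after collection. Refrigerate the remainder, shake it now and then, and repeat at 24, 48 and 72 hours.

2. Calculate stored signal / fresh signal for each animal. Proceed with freight only if the change in both age groups is much smaller than the age difference you care about. Failing that, do all the imaging at the colony.

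3. Choose CPDA tubes small enough to fill completely. Ordinary citrate tubes lack the nutrients.

4. Chill the whole blood without delay, and wrap it so the coolant cannot freeze it. Put blood from a healthy young adult through the same handling in every box.

5. Assess breakage on arrival, since the cells of greatest interest may burst first. Using values from the same tube, percent hemolysis equals 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.

6. Include glucose as well as calcium when washing and loading. Calcium may spike when first restored, so find when the signal flattens and use that wait for every animal.

7. Compare ages by relative fluorescence, with one summary value per animal.

For sodium and potassium, arrange a separate room-temperature heparin tube. Those gradients run down in the cold, and CPDA adds about 40 mM sodium.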